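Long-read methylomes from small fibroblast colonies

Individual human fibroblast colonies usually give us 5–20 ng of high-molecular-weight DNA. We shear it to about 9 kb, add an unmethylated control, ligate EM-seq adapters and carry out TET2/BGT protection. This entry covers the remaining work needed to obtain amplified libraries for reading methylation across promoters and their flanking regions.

1. Elute the bead cleanup in 6.6 µL to leave room for formamide. If you have already used more, concentrate the whole eluate, because taking a portion discards unique molecules.
2. Mix in 13.4 µL formamide. At about 67%, it allows strand separation at a lower temperature.
3. Heat for 10 minutes at 80 °C, then move straight to ice to limit reannealing. Steps 2 and 3 matter most. The customary 20% at 85 °C yields less long library, probably because heat nicks strands, and additional cycling cannot bring them back.
4. Add deamination reagents to a final 100 µL and incubate as usual. Do not purify beforehand, since APOBEC works in 13.4% formamide.
5. Purify, then amplify with KOD One, which copies long templates containing uracil.
6. Use 0.82–0.9 volumes of ProNex beads to remove short products.
7. Check control conversion, since unconverted cytosines look methylated. These settings are not a proven optimum, so also track duplicates and CpG coverage at a fixed depth. Raw output alone can hide an improvement.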